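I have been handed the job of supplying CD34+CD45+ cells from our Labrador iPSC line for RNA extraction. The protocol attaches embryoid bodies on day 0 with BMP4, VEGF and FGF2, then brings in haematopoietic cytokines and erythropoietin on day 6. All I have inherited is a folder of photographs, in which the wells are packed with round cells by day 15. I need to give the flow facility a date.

My instinct is to give the cytokines a week, but the progenitors are already emerging at the switch. They are most evident on days 6–7 and may have disappeared by day 9. Those packed wells probably hold mostly erythroid cells, so I will request day 7. Since that window is known from apparently one line, I will first stain ours daily on days 5–9, multiply viable cells per well by the double-positive fraction, and adjust the booking to the peak. If RNA is short, I will add wells.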